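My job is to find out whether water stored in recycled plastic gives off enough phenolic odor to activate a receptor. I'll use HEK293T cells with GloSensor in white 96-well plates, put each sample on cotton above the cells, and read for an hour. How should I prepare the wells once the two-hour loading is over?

The liquid over the cells has two roles: it separates the sample from the detector, and it keeps the detector working. Whenever I shrink such a barrier, faster delivery only pays if the detector is unharmed, and a diffusion estimate simply assumes that it is.

Here, drawing off medium might dry the cells, stress them osmotically or leave them short of substrate. Which of these matters is unsettled, but a fainter response could make me pass tainted water as clean.

In this assay the balance is known to go against thin layers. Despite the shorter path, 20 µL gives roughly a third of the peak that 50 µL does. So I'll leave 50 µL of loading medium, with its 4% GloSensor reagent, keep the cotton clear of it, and equilibrate for 20 minutes in the reader. Samples, standards and clean-water blanks will all get exactly that volume.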